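A component called inactive may retain enough function to change a result. The "kinase-dead" K78I version of the enzyme LKB1 restores gene expression in cells lacking LKB1, probably because a little catalysis suffices. That function then wrongly appears to need no catalysis.

An HLA-A2 protein altered to be invisible to T cells can likewise still stimulate them, probably because they need very little recognition. In each case, a responsive system seems to enlarge a small remainder.

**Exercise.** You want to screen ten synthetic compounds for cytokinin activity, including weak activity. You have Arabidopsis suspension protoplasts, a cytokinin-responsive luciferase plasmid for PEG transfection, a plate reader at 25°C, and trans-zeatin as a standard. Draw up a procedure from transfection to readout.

**Solution.** The screen depends on a detector staying dark until stimulated, but any leak, once magnified, will compete with real signals. The unstimulated promoter is the counterpart of the two mutants. Its leak is probably magnified by enzyme accumulating over time, so the fix lies in scheduling instead of a better mutation. Against a high background, weak compounds would be scored as inactive.

Avoid resting these cells overnight, which obscures most reporter induction although their native genes still respond. About 6 hours after a morning transfection, dispense at least four wells per condition and add 200 µM D-luciferin. Read for an hour, then add compounds, solvent or 1 µM trans-zeatin. Continue reading, and report both the ratio and the difference between treated and solvent curve areas.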